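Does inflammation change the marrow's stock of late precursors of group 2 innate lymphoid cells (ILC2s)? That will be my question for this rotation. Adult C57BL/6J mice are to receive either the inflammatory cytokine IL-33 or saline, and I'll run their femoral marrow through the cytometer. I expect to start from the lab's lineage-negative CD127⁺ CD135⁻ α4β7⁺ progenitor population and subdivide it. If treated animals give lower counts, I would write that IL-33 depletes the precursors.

A quick claim of depletion could mistake a change in staining for a change in cell number. In resting adult C57BL/6J marrow, which my saline group represents, late precursors are α4β7-low and an α4β7⁺ gate undercounts them. Whether that carries over to inflamed marrow is an open question. If it does, I'd miss cells in both groups, and not necessarily in equal proportions.

So I'll measure α4β7 without selecting on it. From live, single, lineage-negative cells, I'll take CD127⁺ CD135⁻, then ST2⁻ IL18Rα⁺, then PD-1⁻ IL17RB⁺ events. ILC2s get removed by ST2, since CD25 overlooks around a twentieth of ST2⁺ ILC2s in resting marrow.

Before relying on that definition after IL-33, I'll inspect IL18Rα and ST2 in a few mice from each group, setting background with controls that each lack one antibody. Uncommitted PD-1⁺ IL17RB⁻ progenitors from saline mice should be α4β7-bright, and I'll fix the stain if they aren't. Then I can tally precursors with and without the lab's gate to see its cost. My treatment comparison will use the counts made without it.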